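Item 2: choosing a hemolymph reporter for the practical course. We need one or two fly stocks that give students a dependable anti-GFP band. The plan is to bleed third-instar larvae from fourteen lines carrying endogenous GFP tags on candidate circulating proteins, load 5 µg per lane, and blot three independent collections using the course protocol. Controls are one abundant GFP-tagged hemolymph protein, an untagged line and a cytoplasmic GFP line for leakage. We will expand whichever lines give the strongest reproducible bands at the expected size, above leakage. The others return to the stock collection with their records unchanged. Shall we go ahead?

Third-instar hemolymph contains tens of micrograms of protein per microliter, so a 5 µg lane needs only a fraction of a microliter. A handful of larvae per collection should supply plenty, and fourteen lines collected three times make 42 sample lanes plus controls, or about four to six gels. Neither material nor labor looks limiting.

Much of that protein will be larval serum proteins, leaving your candidates as minor components. Even so, a fusion making up a thousandth of the total gives 5 ng per lane, usually comfortable for an anti-GFP blot. One a hundred times scarcer may vanish. The abundant serum proteins could also distort a band running near 75 to 80 kDa, and some tags may impair secretion or be cleaved off. These effects could make you miss a real circulating protein, but they would also make that line a poor choice for students. Because you are using the course protocol and leaving the other stocks' records unchanged, a weak lane creates no mistaken biological claim.

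A misleading strong band would matter more. The carcass holds much more protein than the bleed, so torn tissue or blood cells could contribute GFP. Your cytoplasmic GFP line gauges that contribution, and you already require signal above it. The untagged line reveals antibody binding to the abundant native proteins, while the size requirement excludes free GFP at about 27 kDa. The abundant tagged control tells you whether a blank blot reflects the candidates or a failed procedure.

Larval age and melanization during bleeding can shift the signal, but three independent collections sample that variation, and choosing the strongest consistent bands gives students the most room for error. You need only one or two successes from fourteen, and the screen measures the very performance you want in class.

Go ahead as planned, and expand the best one or two lines.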